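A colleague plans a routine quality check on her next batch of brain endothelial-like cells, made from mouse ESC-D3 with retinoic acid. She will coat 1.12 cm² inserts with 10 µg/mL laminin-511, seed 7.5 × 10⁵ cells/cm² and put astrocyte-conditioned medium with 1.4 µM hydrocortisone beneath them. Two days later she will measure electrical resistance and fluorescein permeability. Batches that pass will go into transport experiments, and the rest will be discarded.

This plan is likely to throw away good cells. Testing at two days works for many human iPSC-derived barriers, but hers take about a week to tighten. On day 3 their resistance is less than half of what it will become, and it settles at around 400 Ω·cm² near day 7. Slow junction maturation or gradual gap closure by dividing cells might explain the lag, but neither idea has been tested. She can fix the schedule without knowing the reason.

The coating is the next thing to change. A mixture of 80 µg/mL collagen IV and 20 µg/mL fibronectin gives more than double the resistance of her laminin-511. She should also raise the density to 1 × 10⁶ cells/cm², or 1.12 × 10⁶ cells per insert, which costs a third more cells and gives higher resistance.

She should confirm that 10 µM all-trans retinoic acid is in the insert medium as well as the endothelial differentiation medium. Cultures made without it reach only about 100 Ω·cm². Her lower-well medium can stay as planned.

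After seeding, she should feed daily and follow the resistance. For each reading, she subtracts the value of a coated insert with no cells and multiplies the remainder by 1.12 cm². Low numbers in the first few days are expected and are no reason to discard anything.

The pass decision belongs on day 7 or 8, when the curve has flattened. An insert qualifies at 300 Ω·cm² or above, and she can expect fluorescein permeability of about 2 × 10⁻⁵ cm/min. The working window runs from day 5 to day 10, so transport experiments should follow promptly. If a batch flattens below 300, she should examine retinoic acid, coating and seeding instead of extending the culture.

I recommend that she change the coating, seed more densely and move the quality check to day 7.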